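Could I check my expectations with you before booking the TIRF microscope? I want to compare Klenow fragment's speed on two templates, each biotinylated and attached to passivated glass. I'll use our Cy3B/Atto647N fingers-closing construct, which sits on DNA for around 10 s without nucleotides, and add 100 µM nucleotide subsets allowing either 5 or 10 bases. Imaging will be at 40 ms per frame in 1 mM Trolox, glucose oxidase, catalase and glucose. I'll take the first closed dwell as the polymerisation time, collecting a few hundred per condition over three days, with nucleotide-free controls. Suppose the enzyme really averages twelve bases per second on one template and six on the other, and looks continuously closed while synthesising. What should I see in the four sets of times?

Your signal reports finger position, so a closed dwell times synthesis provided that it ends when the last permitted base is added. Bleaching or dissociation could end it sooner. Your runs should last about 0.4 to 1.7 s, however, and taking 10 s as a rough guide to signal survival, only about 4% of the shortest and 15% of the longest would be interrupted. That shortens the means by roughly 2 to 9%. Residence during synthesis may differ, but it would need to fall to a couple of seconds to compress the comparison badly. These dyes should last well beyond that in your buffer, and you can distinguish signal loss from reopening with both dyes still emitting.

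The fingers can also close without incorporating anything. If no synthesis occurred, you would see mostly brief closures that did not lengthen between the 5-base and 10-base conditions. Your nucleotide-free controls show the spontaneous background, and real runs spanning about 10 to 40 frames should stand clear of most of it.

You should see means near 0.42 and 0.83 s for 5 and 10 bases on the faster template, and near 0.83 and 1.67 s on the slower one, with the longest perhaps slightly shortened. The distributions should be peaked with right-hand tails. If the steps have similar rates, standard deviations will be roughly 45% of the mean for 5 bases and 32% for 10, so the two middle sets will share a mean but differ in width. The twofold speed difference should be clear, so go ahead and book.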